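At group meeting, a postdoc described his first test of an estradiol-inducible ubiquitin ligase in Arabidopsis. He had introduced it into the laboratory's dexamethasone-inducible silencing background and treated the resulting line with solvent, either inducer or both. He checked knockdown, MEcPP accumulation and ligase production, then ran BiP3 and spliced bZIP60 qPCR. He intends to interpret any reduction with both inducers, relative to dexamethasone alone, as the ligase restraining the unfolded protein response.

His checks leave another explanation open. Estradiol can reduce these transcripts even in the silencing parent, with knockdown and MEcPP unaffected. That parent, given both inducers, deserved a place before the unstressed groups did.

He should rerun both lines together on dexamethasone, each with estradiol or vehicle, and express results as Ct(reference) − Ct(marker). The ligase's effect is the estradiol shift in his line minus the shift in the parent, tested as a two-way ANOVA interaction. Little is known about this suppression, so he must measure its size himself.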